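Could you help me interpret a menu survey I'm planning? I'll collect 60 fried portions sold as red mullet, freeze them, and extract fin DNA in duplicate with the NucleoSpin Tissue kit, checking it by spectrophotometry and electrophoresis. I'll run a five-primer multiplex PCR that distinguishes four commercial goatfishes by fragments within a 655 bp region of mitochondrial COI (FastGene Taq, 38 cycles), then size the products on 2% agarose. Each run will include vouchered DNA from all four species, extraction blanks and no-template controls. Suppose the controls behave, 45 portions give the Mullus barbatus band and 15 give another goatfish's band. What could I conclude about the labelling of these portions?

My first thought is whether frying could distort the identifications. Heat fragments DNA, and oil or batter can carry inhibitors, but mitochondrial targets are abundant, these amplicons are fairly short, and the column removes most inhibitors. Serious damage would give me missing bands. It would not turn one species' diagnostic band into another's, and all 60 portions gave a result.

I also wonder about DNA carried between fish in shared oil or flour. Those traces would have to outcompete the fin's own DNA, which seems very unlikely if the duplicate extracts agree on a single diagnostic band.

That leaves what the menu name promises. Some national lists reserve it for Mullus barbatus, while others also allow M. surmuletus, so I would check the identified species against the local list.

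I would conclude that 45 portions are consistent with M. barbatus and that 15, or 25%, are another goatfish. Where red mullet means M. barbatus, those 15 are mislabelled, with a 95% interval of roughly 15–38% if the portions were sampled independently. Where the name is broader, I would subtract any permitted species. The result would not tell me whether substitution was deliberate or where in the supply chain it happened.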